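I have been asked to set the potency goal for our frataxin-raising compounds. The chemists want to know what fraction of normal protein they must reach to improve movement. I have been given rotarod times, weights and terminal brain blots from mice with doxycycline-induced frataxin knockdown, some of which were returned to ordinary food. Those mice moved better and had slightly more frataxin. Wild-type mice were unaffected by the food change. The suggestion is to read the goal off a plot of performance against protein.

That plot would tell the chemists that a little frataxin goes a long way. It might, but every mouse that gained protein also stopped eating an inhibitor of mitochondrial translation. If deficient mice are especially sensitive to doxycycline, I would credit their relief to frataxin and set the goal too low.

Can the wild types correct for it? They cannot, because they lack the vulnerability. I would get a genotype × withdrawal interaction under either explanation. I need frataxin to rise while drug exposure stays fixed.

First I will have the cDNA recoded so that the shRNA misses it, and put it in an AAV that reaches the affected neurons. Then I will pilot doses, aiming near normal expression. I must watch the heart, since an intravenous dose sufficient for the brain can overshoot there many times over and be lethal.

Once deficits appear, I will randomize mice, balanced on rotarod time, to restoring or empty vector, all on the same medicated food. Alongside them I want a withdrawal arm, uninduced transgenics, medicated mice without knockdown, and healthy mice given vector to expose toxicity.

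I will collect weights and rotarod times for roughly twelve weeks. Tissue cohorts at baseline, early recovery and the end will supply neural, cardiac and muscle frataxin, aconitase activity and neuron counts.

If the vector helps, I can add lower doses to estimate how much protein is enough under these conditions. If only withdrawal helps, particularly before frataxin rises, I will suspect the drug, after checking for missed cells, excess expression and neurons already lost.

The evidence for this sensitivity is slim, and other labs' findings are mixed, so I will also try doxycycline in mice made deficient by mutation. For now, I can tell the chemists that the induced syndrome improves, but that these data do not establish a potency goal.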